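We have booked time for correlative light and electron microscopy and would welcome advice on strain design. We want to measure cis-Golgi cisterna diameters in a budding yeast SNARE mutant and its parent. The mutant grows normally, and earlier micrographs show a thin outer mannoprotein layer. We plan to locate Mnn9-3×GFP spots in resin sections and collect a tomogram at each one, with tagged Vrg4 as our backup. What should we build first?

Change the targeting marker first, because it determines which cisternae you will ever examine. Mnn9 relies on retrograde transport, which your SNARE mutation may impair. Depleted cisternae would go unseen, leaving you with tomograms of an unrepresentative subset. Shrinking the tag would not recover them.

You might also never get the strain. The thin mannoprotein layer suggests weakened mannosylation, and a bulky fusion could weaken it further, however well the cells grow now. Anp1 shares that risk, and Vrg4 feeds GDP-mannose to the same enzymes.

Pick a Golgi membrane protein outside that pathway, ideally one already tagged in your mutant. Failing that, try Yol107w-3×EGFP, which the trafficking mutant ecm9Δ tolerates. The evidence extends only to that deletion, and cis specificity still needs checking.

Transform both strains together, with SEC7 tagging as a control, and switch candidates if yours alone fails only in the mutant. Before embedding, confirm overlap with Anp1 in the parent. In both strains, compare the marker with Sec7 and measure total and punctate fluorescence. Include a rescued mutant to check any diameter change.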